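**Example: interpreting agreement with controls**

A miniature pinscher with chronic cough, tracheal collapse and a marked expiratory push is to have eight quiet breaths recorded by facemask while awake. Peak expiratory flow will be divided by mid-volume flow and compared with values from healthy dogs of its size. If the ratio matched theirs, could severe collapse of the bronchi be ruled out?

Both terms of this ratio ordinarily come from the first half of the quantity delivered. A measure built that way is blind to a slow finish, even one that takes longer than everything before it.

Severely collapsed bronchi can give exactly that finish. Peak and mid-volume flow both occur during a swift initial emptying, so their ratio looks healthy. Ruling out disease on this basis could leave a severe case undiagnosed.

The informative feature is the prolonged tail, which carries little air and must be measured against time. Replot the eight breaths as flow-time and volume-time curves. Time the tail from the fall below 25% of peak flow to the next sustained inspiration, and divide by expiratory time. A median above 0.14 is a provisional flag, once leaks and resting pauses are excluded. A lower value still cannot rule out collapse, which calls for bronchoscopy.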